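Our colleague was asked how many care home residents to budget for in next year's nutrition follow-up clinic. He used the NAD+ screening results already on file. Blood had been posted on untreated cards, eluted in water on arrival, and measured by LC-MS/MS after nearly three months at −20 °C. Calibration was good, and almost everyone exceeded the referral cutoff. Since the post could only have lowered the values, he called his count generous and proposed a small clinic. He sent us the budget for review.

The budget should wait, because the count may be far too small. He is right that cards lose NAD+, often a third or more over a couple of days at room temperature. However, water eluates can then gain about 1.5- to 2.7-fold at −20 °C, probably because surviving enzymes make NAD+ from related metabolites.

Each result is approximately the true concentration × card retention × uncorrected recovery × fold change in the eluate. Suppose a resident has 15 µM, retention and recovery together are 60%, and the eluate rises 2.5-fold. The report would show 22.5 µM. Good calibration cannot detect this, late additions of solvent or standard cannot reverse it, and the rise is too inconsistent for a common divisor.

We recommend the following steps.

1. Treat the residents who passed as unclassified. Sample them again, or re-extract spare spots if their storage has been validated.
2. Collect on guanidinium-coated cards, refrigerate them and extract promptly. Even these can lose about a fifth in a month in the fridge.
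3. Elute in water with labelled internal standard. Measure immediately, or add two volumes of acetonitrile before freezing. This is the most important change to the bench routine. A red eluate contains protein and may contain active enzymes.
4. Test card storage and extract storage separately for the real durations, with several donors, some of them low in NAD+. Require 100 × stored concentration / initial concentration to fall between 85% and 115%.
5. Compare the full workflow with paired blood extracted straight away, concentrating on the referral cutoff.
6. Recount the referrals and size the clinic from that number.

The evidence for the rise is thin, and its size in deficient people is unknown. Step 4, with some aliquots frozen in water alone, will show how it behaves in these residents.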